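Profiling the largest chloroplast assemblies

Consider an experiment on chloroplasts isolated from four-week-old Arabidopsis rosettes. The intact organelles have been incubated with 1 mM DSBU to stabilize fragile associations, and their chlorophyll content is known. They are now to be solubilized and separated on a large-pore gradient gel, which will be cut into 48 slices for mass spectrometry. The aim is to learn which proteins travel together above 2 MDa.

Although fragile complexes normally call for gentle detergents, prior cross-linking leaves chloroplasts largely insoluble in digitonin. Even dodecyl maltoside yields little in this size range. Use SDS, since covalent bonds now secure the linked subunits. Add an equal volume of buffered 2% SDS, leave for 20 minutes at room temperature and centrifuge for two minutes at 20,000 × g. Separate the supernatant without Coomassie, using 0.1% SDS in the cathode buffer. Include a lane without DSBU to confirm that the large species depend on cross-linking, and report their masses as apparent.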